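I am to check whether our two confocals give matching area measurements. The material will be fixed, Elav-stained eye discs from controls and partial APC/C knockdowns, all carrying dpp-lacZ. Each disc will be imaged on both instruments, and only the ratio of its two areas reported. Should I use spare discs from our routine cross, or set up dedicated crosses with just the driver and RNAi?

A reporter in already weakened tissue makes me pause, because anything present during life can alter what it measures. A pipette delivering caged calcium, for instance, can slow calcium's spread through a cell, probably by supplying fresh buffer. In these discs, dpp-lacZ can deepen a progression defect into apparent initiation failure.

To mislead me, though, that change would have to enter a claim about the knockdown. My comparison is between two images of one fixed specimen. Whatever the reporter did during development is identical under both microscopes, and the controls will supply sizeable Elav-positive areas even if some knockdown discs have none.

New crosses would buy nothing. I'll take the spare discs, reporter included, outline the same region in both images, and report the paired ratios.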